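**Effects that accompany an intervention**

A little arabinose in the agar can make certain resistant bacterial mutants susceptible to bacterial viruses again, by an unknown route. If that sugar is being used to turn on a replacement gene, the gene appears to have repaired the defect, even when cells without it would respond too.

Fruit flies overproducing a chosen protein in their clock cells may redistribute activity between day and night. Irrelevant proteins can do so as well, possibly through the strain of production. In both designs, an untreated comparison confuses what is introduced with the act of introducing it.

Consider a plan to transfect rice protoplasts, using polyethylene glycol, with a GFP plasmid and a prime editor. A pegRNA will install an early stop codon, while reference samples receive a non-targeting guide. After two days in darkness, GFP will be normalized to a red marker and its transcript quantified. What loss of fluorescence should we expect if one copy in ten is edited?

Here too the reference omits the procedure along with its product, so both will be scored together. The stop codon stands where the replacement gene or chosen protein stood, and targeting the nickase corresponds to adding sugar or imposing expression.

A loss greater than a tenth is plausible. In human HEK293T cells, a nickase guided to a reporter can diminish its protein while neither editing it nor depleting its mRNA. Whether rice does this needs testing, but if so, fluorescence will exaggerate editing despite reassuring transcript levels.

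Give additional protoplasts the identical pegRNA with H840A nickase lacking reverse transcriptase, at matched doses. If the background exists, they should be dimmer than the reference. Either way, extract DNA at the same harvest and determine efficiency from the fraction of amplicon reads containing the exact edit.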